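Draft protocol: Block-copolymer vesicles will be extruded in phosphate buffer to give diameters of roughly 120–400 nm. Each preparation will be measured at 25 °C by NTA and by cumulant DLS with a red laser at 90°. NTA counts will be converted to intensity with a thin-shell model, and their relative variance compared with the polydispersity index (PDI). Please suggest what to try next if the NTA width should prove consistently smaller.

Comments: The draft places a model-based weighting between a measurement and its summary. Where a model gives most of the weight to a central band, the summary can reflect the breadth of that band as much as that of the sample.

For a thin shell under these optics, the band peaks near 225 nm and ends near 350 nm, inside your size range. With phosphatidylcholine vesicles, this is the probable reason that conversion typically puts relative variance about 40% below PDI. It also fails to reconcile the means, and unconverted NTA is usually the better cross-check. Your samples might likewise be made to look too uniform. However, polymer walls are thicker and the effect is untested in them, so this is a suspicion to check before choosing a weighting.

1. Estimate each NTA distribution by iterative maximum likelihood, starting flat and stopping when chi-squared for the mean squared displacement histogram changes by less than 1%.
2. Calculate the mean and relative variance (variance divided by squared mean) from the native number fractions.
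3. Repeat with the converted fractions, and compare both versions with the cumulant diameter and PDI across several preparations. If conversion is responsible, the native widths should lie closer to PDI.
4. If neither version agrees, test both instruments with monodisperse beads and look for aggregates.
5. Adopt and label the weighting that agrees more consistently. Until then, do not accept a converted value below 0.1 as evidence of uniformity.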